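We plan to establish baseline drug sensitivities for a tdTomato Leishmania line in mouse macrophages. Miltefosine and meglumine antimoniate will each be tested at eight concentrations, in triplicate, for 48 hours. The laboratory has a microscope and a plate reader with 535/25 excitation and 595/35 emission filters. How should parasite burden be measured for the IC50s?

Review: Whenever a dose series is read optically, I ask whether the dosed material could contribute signal, since the instrument would assign it to the target. When S-nitrosoglutathione breaks down with selenite and a thiol, for example, later products absorb at its wavelength and make it seem to linger. In your kind of culture, flavonol aglycones add red background that resembles living parasites, probably because the cells retain fluorescent compound.

That requires a substance able to absorb the excitation light and emit in the detection band. Neither of your drugs has a visible chromophore, and both are known to work with this reporter.

Use the plate reader. Wash, read, subtract the ordinary uninfected-cell background, and calculate inhibition relative to vehicle. Choose doses that bracket 50% inhibition, and fit each IC50 by nonlinear regression.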